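Host depletion is meant to make rare bacteria in milk detectable by sequencing. Animal cells are broken open and their DNA digested, while bacteria are spared. Preserving the milk in ethanol would seem to expose bacterial DNA to digestion too, yet enough can remain for sensitive detection. Nobody knows why.

A comparable doubt attends the antibody staining of bacterial capsules, the sugar layers surrounding some cells. Formaldehyde might damage what the antibodies recognize, so live staining looks safer. But binding can survive fixation, and a loose capsule can stain better afterwards, probably because cross-linking prevents shedding.

These cases share a pattern: a specimen can be dead while the part being measured remains usable.

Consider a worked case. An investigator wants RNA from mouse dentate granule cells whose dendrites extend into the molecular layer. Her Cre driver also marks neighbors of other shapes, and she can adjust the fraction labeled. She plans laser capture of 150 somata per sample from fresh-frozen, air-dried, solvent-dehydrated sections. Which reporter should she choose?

Her preparation also kills the specimen, which says little about whether a label will last. Dehydration corresponds to the milk's preservative, and the fluorescent outline to the surviving DNA. Assuming that outline lost, she would settle for labeled nuclei and collect a mixture of cell types. The capsule suggests looking for a tethered label, although her tether must work without fixative.

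Which reporters last is a matter of observation. Soluble ones disappear with air-drying, apparently by leakage. Soluble tdTomato and EGFP can mark somata if tissue is embedded fresh and sections stay frozen until rapid dehydration, which is worth piloting when shape is irrelevant. Direct fusions to multipass transmembrane proteins retain dendritic outlines through drying, ethanol and xylene.

She should therefore choose Cre-dependent ChR2-YFP or eNpHR3.0-YFP, label about 10% of cells so that dendrites remain separate, and confirm at 40× that cells are recognizable in fully processed, unfixed 10–12 µm sections.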